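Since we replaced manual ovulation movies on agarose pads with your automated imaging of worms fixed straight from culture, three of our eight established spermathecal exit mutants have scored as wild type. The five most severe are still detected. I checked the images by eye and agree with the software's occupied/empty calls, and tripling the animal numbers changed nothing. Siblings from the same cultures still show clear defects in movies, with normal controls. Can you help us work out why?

My best bet is that those three mutants show their defect only when immobilized. A weak spermatheca can cope on plates, possibly because body movement helps expel embryos, so fixing more worms won't help. Anaesthetic, compression or lack of food could also stall it on pads.

Split mutant and control cultures, fixing half directly and half after your usual time on pads. If only mounted mutants score high, add that treatment before fixation and report them as defective under immobilization.

Otherwise, check your movies. Occupancy reflects both ovulation rate and transit time, so fewer ovulations can cancel out slower exits, while reflux or pinching may leave it unchanged. Scoring embryo number and shape may help. Also compare animals before and after fixation, and use a faster fixative if embryos are being expelled.

Keep using the count to pick hits, but film immobilized worms before dropping a candidate, and label unfilmed negatives unresolved.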